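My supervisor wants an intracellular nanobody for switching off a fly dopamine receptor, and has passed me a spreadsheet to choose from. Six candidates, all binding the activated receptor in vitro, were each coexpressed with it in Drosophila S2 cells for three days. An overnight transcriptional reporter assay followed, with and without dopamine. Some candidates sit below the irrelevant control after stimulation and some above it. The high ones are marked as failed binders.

I shouldn't accept those labels yet. Output is approximately surface receptor times signaling per receptor, and three days allows a stabilizer to boost delivery. In yeast, that apparently can outweigh G protein competition and double the response or more, leaving baseline unchanged. Other pairs inhibit. Support is limited, so fly cells need their own check. I'll calculate background-subtracted ratios to control with and without dopamine, then stain surface receptor. Matching surface and signal gains would suggest real binders acting as chaperones. For an off switch, I'll pursue the reproducible inhibitors.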